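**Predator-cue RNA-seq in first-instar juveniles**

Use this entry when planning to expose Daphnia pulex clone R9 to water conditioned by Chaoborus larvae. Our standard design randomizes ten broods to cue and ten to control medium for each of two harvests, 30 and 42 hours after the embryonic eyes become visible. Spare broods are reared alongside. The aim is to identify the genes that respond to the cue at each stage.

1. **Make one library per brood.** At 42 hours, though not at 30, R9 broods of identical age form two expression groups that are less alike than treated and control broods. Treatments can land unevenly across them, creating a false response that pooling would hide.

2. **Inspect the molt markers.** Plot principal components for the 500 most variable genes. Color by treatment, chitin synthase 1 (kkv) and neverland1 (nvd1). Both genes rise before molting, so the low group most likely lags in its cycle. Judge each harvest separately.

3. **Use the standard analysis where markers are even.** Never discard a cluster merely for standing apart, because it could be the cue response.

4. **Hold off correcting where markers divide wholly by treatment.** Counts then cannot distinguish a direct effect from changed timing, and whether the cue delays molting is unsettled. First try timing molts in the treated and control spares.

5. **Compare like with like where treatments overlap.** If the markers define distinct groups, choose one with replicates of both treatments. This costs power but keeps the group difference out of the contrast. For a gradient, retain all broods. In either case, continue with steps 6 and 7.

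6. **Score the broods.** Take the first principal component of variance-stabilized kkv and nvd1 counts. Regress it on stage and keep the residuals, so that the score describes differences within a harvest.

7. **Test within each stage.** Compare the count models `~ score + treatment` and `~ score` by likelihood ratio. This asks what the cue explains beyond the markers.

8. **Always include the uncorrected analysis.** Steps 5 to 7 are usable but not a demonstrated improvement, and both exclusion and adjustment can strip out real responses. When the question is the cue's whole effect at a given age, timing included, make the unadjusted comparison of all randomized broods your main result.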